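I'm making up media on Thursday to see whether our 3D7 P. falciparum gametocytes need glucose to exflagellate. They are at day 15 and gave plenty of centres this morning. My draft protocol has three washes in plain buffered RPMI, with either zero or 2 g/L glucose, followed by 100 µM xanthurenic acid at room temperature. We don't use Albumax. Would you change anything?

Yes, put 10 µL human serum into every 10 mL of both media, washes included. In plain RPMI, your glucose control may work on Thursday and falter next week, because something else in serum seems necessary for consistency.

That 0.1% brings along just 5 µM glucose, against roughly 100 µM for a half-maximal response. Avoid the customary 10%, which would fully feed your negative arm.

This level hasn't been widely validated, so try serum dilutions on three separate cultures. Keep one that consistently gives full exflagellation with glucose and none without.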